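Does a missing signal mean a missing molecule? In a protease assay, a mass spectrometer may be set to watch only the mass of the original peptide. If the peptide oxidises, it becomes heavier and drops out of the count, so it is scored as cut while still full length.

In stressed cells, one antibody shows the signalling protein mTOR on lysosomes, while another shows it in stress granules. Their binding sites are possibly exposed differently, although cross-reaction is not excluded. In both assays, a narrow view of the target is easily taken for all of it.

Users of our blotting service should keep this in mind for requests like the following.

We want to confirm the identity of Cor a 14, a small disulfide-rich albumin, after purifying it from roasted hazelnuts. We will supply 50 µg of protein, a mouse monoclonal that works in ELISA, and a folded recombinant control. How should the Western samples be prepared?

Your monoclonal is as selective as the single mass or single stain, and your control represents just one form. The nut protein could go unseen, like the oxidised peptide, and be rejected as something else.

There is a precedent in peanut. Monoclonal 1C4 can miss Ara h 2 from roasted nuts unless it is reduced, yet detects the recombinant either way. Nobody knows why, and other antibodies need intact disulfides, so for hazelnut this is only a suspicion. Neither the fold nor the ELISA settles it.

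Split both proteins between SDS buffers with and without 75 mM DTT (final). Heat at 95 °C for 10 minutes, load 2 µg per lane with the two sets apart, and stain a duplicate gel with Coomassie. Adopt whichever condition detects the natural protein.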